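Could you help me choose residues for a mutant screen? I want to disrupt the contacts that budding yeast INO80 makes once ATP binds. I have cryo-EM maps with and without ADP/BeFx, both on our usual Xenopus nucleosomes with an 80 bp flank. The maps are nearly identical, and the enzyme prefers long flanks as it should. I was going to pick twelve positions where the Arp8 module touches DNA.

Hold off on choosing residues, because both maps may show a ground state. Frog histones slow yeast INO80 roughly 45-fold and can conceal its response to nucleotide while leaving flank preference intact.

Rebuild the nucleosomes on the same DNA with yeast H2A, H2B and H3. Your Xenopus H4 can stay. Compare old and new substrates at 10°C with saturating enzyme, then collect both maps again on the new one. Keep good particles with faint Arp8 density, since they may be the activated ones. Choose your mutations from the contacts resolved in those maps.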